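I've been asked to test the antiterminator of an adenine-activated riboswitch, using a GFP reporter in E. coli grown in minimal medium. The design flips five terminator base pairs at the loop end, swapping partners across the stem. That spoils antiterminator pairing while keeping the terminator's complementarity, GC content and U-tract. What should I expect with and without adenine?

The bases I'm changing belong to two structures, and I'm counting on only one of them to suffer. An edit aimed at one function often harms another that uses the same parts. Mutating the phosphorylated aspartate of the yeast lipid pump Drs2p should merely inactivate it, yet it also leaves very little protein, possibly because the subunits associate less well.

My bystander is the terminator. If it survives, both cultures should be dim. If it leaks, both could be bright, and I might reject a correct antiterminator model. So I can't promise a locked-off switch.

As few as four loop-end flips can impair a terminator despite unchanged pairing, GC content and U-tract. Nobody knows why, and that threshold rests on one terminator, so I need my own. I'll add flips one pair at a time from each end of the shared segment. For every mutant and the wild type, I'll also build a reporter lacking the aptamer and the antiterminator's upstream strand. I'll trust the smallest mutants that lock the full switch off while terminating like wild type on their own.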